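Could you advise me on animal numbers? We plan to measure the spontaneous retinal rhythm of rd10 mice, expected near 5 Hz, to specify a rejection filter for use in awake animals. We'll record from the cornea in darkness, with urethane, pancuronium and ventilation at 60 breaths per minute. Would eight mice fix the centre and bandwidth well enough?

Most people would worry about breathing artefacts, but your ventilation puts those at 1 Hz, well below the peak.

I'm more concerned that every animal receives something that reaches the working circuit, while the result will be treated as natural. Measurement aids can shift a living process, and replication only makes the shifted value more precise. In fly pupae, one fluorescent actin marker alters how fast fat cells crawl, for unknown reasons, although the images look normal.

Your equivalent is the anaesthetic. I suspect that eight mice could agree nicely on a filter that is too low and too narrow.

My grounds come from rd1 mice, where urethane gives a peak at 7–8 Hz, about 1 Hz wide. Ketamine/xylazine gives 10–15 Hz, about 5 Hz wide, matching isolated retina in frequency even under paralysis. The evidence is limited and the mechanism unknown, so check rd10 with a few mice under each anaesthetic, without pooling them.

Plan the main series around intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), adding 10% ketamine doses before the hour is up. Establish that schedule in unparalysed mice, and monitor heart rate throughout. Choose your sample size from the spread of centres in that group, and keep the filter tunable, since awake values may differ.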